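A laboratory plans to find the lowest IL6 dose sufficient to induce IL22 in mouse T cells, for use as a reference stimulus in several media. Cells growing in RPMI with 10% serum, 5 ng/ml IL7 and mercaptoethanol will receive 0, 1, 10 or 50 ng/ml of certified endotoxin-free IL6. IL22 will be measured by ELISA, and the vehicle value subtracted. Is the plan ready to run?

Endotoxin is the usual worry with a recombinant protein, but this stock is certified free of it. Notice instead that a threshold meant for several media will be measured beside a second signalling molecule. A background signal can change how strongly cells answer a stimulus, and subtraction removes only what that signal does by itself.

Here the background is IL7, which can induce almost no IL22 alone yet amplify a weak dose of IL6. The evidence comes from one mouse lymphoma line, but if these cells behave similarly, the threshold will come out too low, and the reference stimulus may fail in other media.

The plan therefore needs a second arm. Wash the cells thoroughly, prepare all stimuli in IL7-free medium, and run the four doses with and without 5 ng/ml IL7. Include a positive control in both arms. At 24 hours, measure IL22 and count viable cells in every well, since death after withdrawal can imitate a lost costimulus. Subtract each arm's own baseline, then repeat the calculation per viable cell. Take the reference dose from the IL7-free curve, provided that those cells remain healthy and responsive.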